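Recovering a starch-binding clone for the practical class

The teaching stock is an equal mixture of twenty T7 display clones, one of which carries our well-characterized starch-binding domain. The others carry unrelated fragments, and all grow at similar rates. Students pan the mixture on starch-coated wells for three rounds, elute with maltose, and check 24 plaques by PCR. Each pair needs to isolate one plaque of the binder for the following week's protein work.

1. Check the starting abundance. Modest enrichment on glycans makes long selections necessary when a binder is very rare, but this one begins at 5%.
2. Run the usual three rounds. Even a tenfold gain in odds per round takes it from 1:19 to a large majority within two.
3. Pick the 24 plaques as planned, because that is ample for a clone that dominates the pool.
4. Keep a plaque with the expected insert size, and sequence it to confirm its identity.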